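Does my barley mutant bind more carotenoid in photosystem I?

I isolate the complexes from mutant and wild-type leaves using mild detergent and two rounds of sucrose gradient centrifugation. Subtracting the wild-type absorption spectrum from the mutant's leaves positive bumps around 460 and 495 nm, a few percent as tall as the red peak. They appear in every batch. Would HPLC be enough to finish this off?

Best answer: HPLC cannot settle it, since extraction pools integral carotenoids with any that are just riding along. Those passengers can survive two gradients, and if your mutant consistently carries more, every batch will show the bumps. It takes very little, as one extra carotene per photosystem I core adds roughly 2% of the core's red peak.

See whether the bumps survive another spin. Scan an aliquot of each sample, dilute the rest with an equal volume of sucrose-free buffer, and load parallel 10–30% sucrose gradients. Keep the detergent mild so that integral pigments stay put. Harvest equivalent bands and scan again. For all four spectra, subtract the baseline and calculate N × A(λ)/Q, where N is chlorophylls per monomer and Q is the 550–750 nm area. Plot mutant minus wild type before and after.

Bumps that disappear without a change in the red difference came from loose pigment. If they level off above wild-type batch variation, do your HPLC on that material. Support for this approach is limited and cyanobacterial, so watch the red difference for signs of damage to your barley complexes.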